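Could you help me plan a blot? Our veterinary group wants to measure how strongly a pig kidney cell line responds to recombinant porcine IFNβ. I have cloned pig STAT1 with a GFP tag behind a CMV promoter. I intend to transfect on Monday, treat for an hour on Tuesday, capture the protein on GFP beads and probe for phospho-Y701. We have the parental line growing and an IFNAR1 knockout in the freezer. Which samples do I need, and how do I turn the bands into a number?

First find out whether your construct is phosphorylated without receptor signaling. Overexpression alone can put phosphate on STAT1 Y701, even in cells lacking IFNAR1. The beads would collect that background along with the tagged protein, and a strong response would look weak. This doesn't happen in every system. The evidence is limited to mouse fibroblasts, tagged STAT1 can behave properly in human lines, and the reason for the difference is unknown, so your pig cells need their own pilot.

1. Check whether your antibodies detect native pig STAT1. If they do, measure it in untransfected cells, which answers your question most directly.
2. If you need the tag, thaw the knockout. For both lines, prepare untransfected cells, GFP-only cells and a descending series of STAT1 plasmid doses, keeping total DNA constant with empty vector.
3. Run every condition with and without IFNβ.
4. Probe input lysates as well as bead eluates for phospho-Y701 and total STAT1. Score the fusion and the smaller native protein separately. Native STAT1 can also become phosphorylated in transfected parental cultures, so it is not a clean internal control.
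5. Calculate fold induction as (phospho/total, treated) divided by (phospho/total, untreated). It should be well above one in parental cells and near one in knockouts.
6. Trace any resting signal. If it appears with the GFP-only plasmid and disappears in the knockout, suspect interferon secreted after transfection. If it climbs with STAT1 dose and survives the knockout, suspect overexpression. Both may contribute in parental cells.
7. Choose a dose near native expression that leaves the knockout almost blank while parental cells respond clearly. Weak stable or inducible expression is another option. Lowering expression is sensible but unproven, and no safe threshold is known, so repeat these controls at your final setting.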